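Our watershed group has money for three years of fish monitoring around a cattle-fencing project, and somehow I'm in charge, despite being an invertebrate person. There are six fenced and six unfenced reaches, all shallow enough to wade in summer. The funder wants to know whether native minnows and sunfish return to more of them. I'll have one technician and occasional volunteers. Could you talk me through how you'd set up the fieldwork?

I'd survey all twelve reaches twice each summer, recording which species turn up in each. Repeat visits help separate absent fish from missed ones. Keep them two or three weeks apart at baseflow, in the same months each year. If the fences aren't up yet, get a baseline first. Otherwise, look for older records, since showing a return requires knowing what was missing.

Mark permanent reaches of about 40 stream widths, with a 150 m minimum. Pair fenced and unfenced reaches by size and gradient, ideally a few hundred metres apart or more, and sample each pair on the same day. At two reaches a day, that's about twelve field days a year.

Check underwater visibility before choosing a method. If it's a metre or more at all twelve reaches and the water is safe, I'd snorkel, moving upstream at about 2 m per minute, since small seines often miss open-water minnows. That may not hold for all your species, especially sunfish in cover, so seine afterwards in year one to compare and confirm identifications.

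If it's murkier, use a 3 to 4.5 m seine with 3 to 5 mm mesh, making ten hauls spread across pools, runs and margins, and kicking riffles into the net. Record each haul separately, with rough counts, since numbers may respond before presence does. If wood, boulders or undercut banks snag the net, single-pass backpack electrofishing is better, though it needs training and ideally a third person. Choose in year one and stick with it. Fencing tends to increase cover, making seining harder, so add a few overnight minnow traps at every reach if you seine. Record visibility every visit, since clearer water can improve detection by mask or net and mimic a return.

Apply for the collecting permit now, and borrow a fish biologist for the first outing, because small minnows are tricky. Hold netted fish in shaded, aerated buckets, photograph each species in a clear viewing box, and preserve a few doubtful ones as permitted. Volunteers can take annual fixed-point photos and measure depth, silt, bank cover and cattle damage. Note downstream barriers too, since fish need a way back.

Report how many reaches hold each species each year, comparing changes between fenced and unfenced groups. Warn the funder now that six pairs will reveal only large effects, and recovery often takes more than three years, so habitat may improve first.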